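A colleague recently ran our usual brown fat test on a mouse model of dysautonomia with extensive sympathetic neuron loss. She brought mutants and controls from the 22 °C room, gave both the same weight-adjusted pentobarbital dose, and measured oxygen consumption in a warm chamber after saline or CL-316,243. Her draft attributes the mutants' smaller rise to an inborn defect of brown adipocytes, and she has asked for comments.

My main concern is the anesthetic. Pentobarbital suppresses cardiac and respiratory function, and these mutants probably cannot compensate, so even sound adipocytes could produce a poor response. Her matched doses and saline groups leave that possibility open. The explanation is unproven, but she can check for the bias by repeating the experiment awake.

She should acclimate weighed mice individually for 90 minutes at 33 °C, inject saline to quantify handling, and wait one pilot-derived interval. She should then give CL-316,243 (1 mg/kg subcutaneously) and follow expenditure for three hours. The outcome is the spike-free mean, around minutes 40–180, less settled baseline. She can fit `outcome ~ genotype * sex + body mass`, contrasting genotypes by sex and reviewing activity.

Her claim also needs respirometry on collagenase-digested fat, with basal readings followed by 1.25 µM CL-316,243, 1 µM oligomycin, and 10 µM FCCP, plus depot mass, UCP1, and respiratory chain proteins.

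Finally, 22 °C housing recruits the controls' fat, creating a real difference that brief warming cannot erase. Testing an inborn defect requires rearing both groups near 30 °C.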